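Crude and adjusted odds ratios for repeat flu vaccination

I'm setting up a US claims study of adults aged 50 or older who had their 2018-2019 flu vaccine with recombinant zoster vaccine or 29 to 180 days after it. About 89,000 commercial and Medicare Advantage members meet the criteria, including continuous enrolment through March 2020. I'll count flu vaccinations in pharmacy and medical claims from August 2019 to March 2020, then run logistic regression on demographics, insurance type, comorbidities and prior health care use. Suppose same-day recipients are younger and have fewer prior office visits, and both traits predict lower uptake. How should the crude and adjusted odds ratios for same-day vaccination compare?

Start with the direction of the confounding. Same-day recipients are younger and have fewer office visits, and both traits predict lower uptake. They would therefore return for a flu shot less often even if the timing of the zoster vaccine made no difference. The crude odds ratio includes that disadvantage along with any association with same-day vaccination itself. Adjustment compares people of similar age and health care use, removing the part those traits explain.

Could requiring enrolment through March 2020 upset this? Excluding people who die or leave their plan could create a gap if losses were substantial, differed between groups and were tied to vaccination habits beyond the measured covariates. The rule applies to both groups, deaths should be few over this period, and plan changes mostly follow employment, retirement and premiums, with age and insurance type already in your model. More directly, both odds ratios are calculated in the same retained people, among whom the imbalances you describe are present. The exclusion gives no reason to expect a different direction of adjustment.

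The size of the shift depends on how unequal the groups are and how strongly those traits predict uptake. Odds ratios can also move slightly away from 1 when strong predictors are added, even without confounding, but appreciable imbalances like these would usually dominate. As a purely illustrative example, a crude value of 0.65 might become 0.75. Your assumptions alone do not tell us whether the adjusted value stays below 1.

With separate-day vaccination as the reference, and no strong opposing confounding from the other covariates, expect the adjusted odds ratio to be higher than the crude one. If same-day recipients have lower uptake, the crude figure will overstate the deficit and adjustment will move it up towards 1.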